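A hasty reader of an AlphaFold 3 model might decide that a receptor opens without any help. Closer inspection can show its disordered tail lodged where a signalling protein would bind, probably propping it open. Adding the true partner might then change little. A reference that contains a stand-in makes the real thing seem dispensable.

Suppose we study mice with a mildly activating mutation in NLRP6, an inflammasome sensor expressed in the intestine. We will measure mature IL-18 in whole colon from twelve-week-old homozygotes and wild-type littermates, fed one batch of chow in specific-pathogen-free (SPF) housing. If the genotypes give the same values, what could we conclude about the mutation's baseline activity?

Again, the reference may be switched on by another route, narrowing any gap that the tested factor could create.

- The factor of interest is the signalling partner in the model, and the mutation in the mouse.
- The stand-in is the tail in one, and IL-18-inducing commensals in the other.
- The misleading reference is the lone receptor, or the colonised wild type.

We could conclude only that no difference is detectable in SPF colon. Calling the mutation silent would risk underestimating it. Normal flora probably hide mild NLRC4 overactivity in this way, but for NLRP6 that remains a possibility to check.

Rederive the line germ-free and assay both genotypes from both housings together. Keep the SPF mice, because removing microbes might also remove a ligand that the mutant sensor needs. Confirm that germ-free wild types have very little IL-18. If the flora were hiding microbe-independent activity, germ-free mutants should retain a stronger cleaved band, and the genotype difference should exceed that in SPF mice.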